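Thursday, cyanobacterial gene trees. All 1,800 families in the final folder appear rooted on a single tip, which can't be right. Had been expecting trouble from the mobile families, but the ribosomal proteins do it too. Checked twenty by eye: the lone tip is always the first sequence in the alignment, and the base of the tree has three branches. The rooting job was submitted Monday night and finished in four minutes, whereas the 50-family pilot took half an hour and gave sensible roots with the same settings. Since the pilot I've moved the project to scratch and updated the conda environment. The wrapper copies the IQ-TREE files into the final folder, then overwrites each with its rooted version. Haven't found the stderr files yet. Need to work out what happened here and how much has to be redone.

The rooting job almost certainly failed and left the IQ-TREE copies in place. A three-way base with the first sequence on its own is just how IQ-TREE writes an unrooted tree. At the pilot's rate, 1,800 families should have taken about 18 hours, so four minutes was probably little more than the copying.

I can confirm that by running cmp on the final files against the IQ-TREE originals. If they're identical, nothing was overwritten. The conda update is my first suspect, through a missing executable or broken dependency, followed by a path that still points to the old location. Running one pilot family by hand from scratch storage, in the batch job's environment, should show which. Assuming Slurm, sacct with the WorkDir field will give the likely home of the logs, though a zero exit code may only reflect the wrapper.

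If it's the environment, I'll rebuild the pilot's version using conda list --revisions as a guide. Otherwise I'll correct the paths. The wrapper also needs set -euo pipefail, an empty output folder with no advance copying, and a check that every tree has two branches at its base.

Only the rooting and anything built on that folder need redoing, since the alignments and IQ-TREE trees are unaffected. Once the 50 pilot families reproduce their earlier roots, I'll submit the rest as an array.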